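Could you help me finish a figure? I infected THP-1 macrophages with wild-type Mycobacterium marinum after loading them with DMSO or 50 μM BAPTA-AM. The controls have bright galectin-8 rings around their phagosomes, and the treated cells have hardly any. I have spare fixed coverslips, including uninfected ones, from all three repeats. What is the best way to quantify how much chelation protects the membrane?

Those phagosomes may still be damaged. Galectin-8 recruitment can require local Ca²⁺ leakage, so BAPTA-AM can erase the rings without protecting anything.

Stain your spares for galectin-3, which is still recruited under chelation, alongside galectin-8 and a phagosome marker. Segment the channels independently. For each treatment, calculate mean galectin-3-positive compartments per cell, infected minus uninfected, and compare within repeats. Present galectin-8 separately as a response.

If galectin-3 holds or rises, suspect failed galectin-8 recruitment. Galectin-3 favours extensive damage, so measure preloaded dextran release if small lesions matter or both markers fall.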